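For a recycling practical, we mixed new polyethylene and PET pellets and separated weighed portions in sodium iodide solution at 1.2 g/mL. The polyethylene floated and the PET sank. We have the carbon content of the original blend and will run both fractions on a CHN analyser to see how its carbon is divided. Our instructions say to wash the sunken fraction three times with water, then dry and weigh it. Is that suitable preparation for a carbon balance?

It is, and you should wash both fractions.

The case to worry about is a heavy fraction of soil taken from a sodium-based liquid. Sodium occupies exchange sites on its clay and organic matter, and as rinsing dilutes the salt, carbon disperses or dissolves and leaves in the water. A soil pellet intended for a carbon budget is therefore dried unwashed.

What sank in your beaker is new PET. Its carbon is part of a solid, water-insoluble polymer, with no clay or humus to disperse. Cool water simply takes the iodide off the surface, which gives you a true polymer mass and keeps the salt out of the analyser.

Do the three rinses over a sieve so that no pellets escape, dry to constant mass, and analyse representative cut or milled pieces. Multiply each fraction's clean dry mass by its carbon mass fraction to get grams of carbon. Add the two amounts and divide by the carbon in the starting portion. The recovery should be close to 100%.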